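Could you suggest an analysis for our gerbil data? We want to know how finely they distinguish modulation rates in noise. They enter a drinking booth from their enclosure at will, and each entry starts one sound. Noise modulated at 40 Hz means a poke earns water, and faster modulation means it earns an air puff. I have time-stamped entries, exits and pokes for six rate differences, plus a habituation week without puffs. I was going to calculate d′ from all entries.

First decide which entries deserve to be trials. A gerbil that dashes through probably never wanted water, yet your calculation would say it rejected the sound. That adds false alarms on safe entries, flattens d′ and exaggerates the rate difference the animal needs.

Use the habituation week to graph time in the booth, separating entries with and without pokes. Look for a tight cluster of very short, pokeless entries ahead of the broad drinking hump. Draw your boundary where that cluster ends, confirming that pokes are rare below it. If there is no separate cluster, use all entries.

Otherwise, drop everything below the boundary for both sounds, even entries with pokes. For each gerbil and rate difference, take (pokeless entries + 0.5)/(entries + 1) for punished and safe sounds over matching days. Convert both to normal quantiles, subtract safe from punished to get d′, and interpolate to d′ = 1.

Publish the all-entry threshold alongside this one, and try nearby boundaries. Some rapid retreats may be responses to the sound, especially if punished entries are dropped more often. Distrust the filter if withholding on punished entries collapses.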